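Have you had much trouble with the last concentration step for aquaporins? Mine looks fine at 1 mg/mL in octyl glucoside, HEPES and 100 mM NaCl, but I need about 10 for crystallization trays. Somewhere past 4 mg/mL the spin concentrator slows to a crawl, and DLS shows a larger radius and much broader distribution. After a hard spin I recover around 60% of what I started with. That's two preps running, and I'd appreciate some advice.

This is a common sticking point, and my best bet is aggregation in the concentrated layer against the filter. I would work through these in order:

1. Reduce local overconcentration. Spin at 1,000 to 2,000 g for five minutes at a time, mixing gently between spins. Use regenerated cellulose with a 100 kDa cutoff, which should retain the tetramer, and check the filtrate.
2. Check the detergent. Retained micelles slow filtration and distort DLS, especially with cutoffs of 30 kDa or less. Too little OG also causes aggregation, since its CMC is about 0.6 to 0.7% and rises in the cold, so use 1 to 1.2%.
3. Improve solubility. Try small aliquots with 300 mM NaCl, 5 to 10% glycerol, or a pH further from the pI.

To distinguish these, dilute some concentrate back to 1 mg/mL and repeat the DLS. Recovery suggests micelles or reversible association, while persistent large particles mean aggregates. If unconcentrated protein also deteriorates over two days, exchange into nonyl glucoside or decyl maltoside.

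As a fallback, bind to a tiny ion exchange column, step elute, and dialyze away the salt. It is also worth setting a tray at 4 mg/mL with drops of two parts protein to one part reservoir, as that may be enough.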